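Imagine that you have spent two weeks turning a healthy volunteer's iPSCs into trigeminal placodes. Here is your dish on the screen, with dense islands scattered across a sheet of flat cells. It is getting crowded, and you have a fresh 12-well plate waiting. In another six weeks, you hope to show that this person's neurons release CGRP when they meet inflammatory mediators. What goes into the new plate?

All of it goes in. You will be tempted to pluck out the islands, but on their own they mature into neurons without CGRP. That unremarkable sheet probably tells them to stay peptidergic. So use Accutase to dissociate islands and sheet together, and put 200,000 cells on each square centimeter of Matrigel, in maturation medium with two micromolar forskolin. The signal is unidentified and the evidence is slim, so test your mature cultures. Inflammatory soup should push CGRP release severalfold above vehicle when both contain the same forskolin.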